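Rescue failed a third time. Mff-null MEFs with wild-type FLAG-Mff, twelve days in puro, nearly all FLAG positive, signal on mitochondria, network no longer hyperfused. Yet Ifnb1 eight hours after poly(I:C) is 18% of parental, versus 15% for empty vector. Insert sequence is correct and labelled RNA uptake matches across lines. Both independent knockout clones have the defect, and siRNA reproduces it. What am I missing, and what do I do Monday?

My best bet is excess phosphorylation at Mff's AMPK site, S146 (numbering varies by isoform). Stable expression can cause this, and phosphorylated Mff drives fission without supporting MAVS signalling. Next come too much Mff, the tag or isoform, then puro or vector delivery. Two clones plus siRNA make an off-target effect unlikely.

On Monday, blot phospho-S146 and total Mff beside parental, with two hours of 2 mM AICAR or 20 µM compound C as high and low references. Probe MAVS too, and check for excess fragmentation. Transiently transfect knockouts with wild-type Mff or empty vector, without selection, and stimulate Tuesday, including unstimulated wells. Withdraw puro from the pools and retest later that week.

If phosphorylation is high and transients rescue, use transients or stable S146A, which restores signalling but loses AMPK control.

Otherwise, put empty vector and FLAG-Mff into parentals. Suppression by both implicates the procedure, whereas suppression by FLAG-Mff alone implicates dose or construct. If Mff is high, titrate it with a weaker or inducible promoter. If it is near endogenous, try untagged isoforms cloned from parental cDNA. Your fallback is repairing the endogenous allele.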